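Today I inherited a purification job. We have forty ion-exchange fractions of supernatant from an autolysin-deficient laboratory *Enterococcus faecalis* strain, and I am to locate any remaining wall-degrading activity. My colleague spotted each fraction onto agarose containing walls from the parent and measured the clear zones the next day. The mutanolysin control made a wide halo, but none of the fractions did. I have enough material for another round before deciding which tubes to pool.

I should pour the next plates with autoclaved cells of a poorly cross-linked derivative of our own strain. A halo, like a zymogram band, requires wall material to disappear. Normal walls probably hang together after a few cuts, so an active fraction could look empty. Changing to an unrelated strain might give me walls the enzyme hardly digests.

I will grow our background's class A penicillin-binding protein mutant, Δ*ponA* Δ*pbpF* Δ*pbpZ*, to roughly OD600 0.3, then wash and autoclave it. Half will be stripped with trichloroacetic acid and washed thoroughly. The remainder will keep its wall polymers, because I cannot predict whether removing them will help digestion or stop it altogether. Parental cells prepared both ways bring me to four plate types, matched for starting turbidity. Each gets every fraction and a buffer control.

The evidence comes from a single enzyme in gels, so those parental plates are my check that the idea transfers. I will confirm positive fractions on native and stripped walls in suspension, and keep the negative ones, which may still contain hydrolases.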